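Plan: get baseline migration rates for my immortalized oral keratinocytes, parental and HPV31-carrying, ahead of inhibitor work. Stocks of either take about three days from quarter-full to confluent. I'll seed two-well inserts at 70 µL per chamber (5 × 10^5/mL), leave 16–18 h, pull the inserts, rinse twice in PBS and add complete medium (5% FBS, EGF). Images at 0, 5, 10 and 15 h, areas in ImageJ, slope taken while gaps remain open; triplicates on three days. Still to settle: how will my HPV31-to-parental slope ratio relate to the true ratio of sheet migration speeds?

The slope ratio should closely match the true ratio of sheet migration speeds. Area lost per hour equals twice the edge speed times the imaged gap length, so with equal fields the geometry cancels.

Could faster division in the HPV31 line pass for faster migration? Both stocks manage two doublings in about three days, so each doubles in roughly 36 h. Over 15 h that adds at most about a third more cells, in both lines alike, and probably fewer, since 35,000 cells per chamber should be confluent when the inserts come out. Even doubling times of 32 versus 40 h would separate cell numbers by only about 7%, and only part of that would show up as edge advance. That is too little to distort the comparison meaningfully, so no mitomycin C is needed for this baseline.

I'll fit only time points with open gaps, average the triplicates, calculate one HPV31-to-parental ratio per day, and report the mean and spread of the three as relative migration speed.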